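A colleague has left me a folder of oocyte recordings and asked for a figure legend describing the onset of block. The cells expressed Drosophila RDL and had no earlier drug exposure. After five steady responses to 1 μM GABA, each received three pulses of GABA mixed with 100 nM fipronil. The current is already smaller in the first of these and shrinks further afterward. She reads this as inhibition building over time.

Could there be an early enhancement to account for? That arises when lotilaner and low GABA reach unexposed fly RDL together, lifting the first peak before later ones fall. These cells received fipronil, which inhibits from the first pulse, so her reading holds.

I will normalize each peak and end current to its counterpart in the last control pulse and plot them in order, as usual. The legend will say that fipronil reduced the current during the first application and that inhibition deepened with further applications.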